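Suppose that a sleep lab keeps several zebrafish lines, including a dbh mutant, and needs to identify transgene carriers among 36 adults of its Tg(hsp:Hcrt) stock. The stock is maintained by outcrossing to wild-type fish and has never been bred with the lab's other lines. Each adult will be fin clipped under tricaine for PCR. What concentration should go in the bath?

The dose follows from which genotypes can enter the bath. Anecdotally, dbh−/− adults often die after clipping at 0.16 mg/ml tricaine and survive 0.08 mg/ml, so the half dose is worth trying wherever they may be present. A homozygote needs a mutant copy from each parent, and two heterozygous parents give ½ × ½ = ¼. This stock has never received the dbh mutation, so the expected number is 36 × 0 = 0. Use the standard 0.16 mg/ml, check that each fish is unresponsive, and clip as usual.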